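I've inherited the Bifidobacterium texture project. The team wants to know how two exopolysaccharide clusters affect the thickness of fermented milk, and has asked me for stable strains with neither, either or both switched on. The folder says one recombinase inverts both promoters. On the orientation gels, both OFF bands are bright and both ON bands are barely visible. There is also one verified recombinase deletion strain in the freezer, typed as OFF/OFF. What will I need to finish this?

My first thought was to make more deletions, but those faint bands bother me. If each promoter is ON only a few percent of the time, double-ON cells could be around one in a thousand. I would keep remaking the freezer strain.

Better to get that strain flipping again, then stop it. I need the recombinase gene with a promoter that works here, on a replicating vector I can cure. Supplied that way, the enzyme may lose its preference for OFF. That has precedent in just one Bacteroides system, so I'll run orientation qPCR against wild type and the parent before going further.

If both switches become well mixed, I'll grow several cultures without antibiotic, find sensitive colonies and type them. Each should be stuck wherever it was when the enzyme ran out. My screen size is ln(0.05)/ln(1 − p), roughly 30 for 95% confidence if double-ON reaches a tenth.

Before any milk work, I'll confirm that the vector and gene are gone and the orientations survive subculture. Allelic exchange is my fallback for anything missing.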